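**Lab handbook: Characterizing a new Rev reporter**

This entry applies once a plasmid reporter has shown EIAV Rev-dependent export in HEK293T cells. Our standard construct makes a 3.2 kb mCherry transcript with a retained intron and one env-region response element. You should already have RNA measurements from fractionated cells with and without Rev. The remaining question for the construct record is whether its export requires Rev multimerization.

Export falls whenever Rev is missing from the nucleus, so a multimerization mutant is informative only if it gets there. Unmodified L95D mislocalizes and fails even on tolerant transcripts.

1. **Use L95D with a C-terminal SV40 nuclear localization signal, or E109K.** The fusion tests dispensability more stringently, but incomplete relocalization makes small deficits ambiguous. E109K localizes normally but can miss dependence. Keep the lysine, since alanine leaves activity intact.
2. **Find the residue by alignment.** Numbering varies among strains.
3. **Run immunofluorescence and two-tag co-immunoprecipitation.** These verify nuclear entry and impaired self-association.
4. **Add short and long Rev-dependent controls.** Only the long one should be strongly impaired. Losing both suggests a general fault.
5. **Quantify total, nuclear and cytoplasmic RNA across Rev doses.** Include wild type and no Rev throughout. Ratios alone can understate defects because total RNA may fall.
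6. **Record the verdict with the RNA's length, intron included.** A deficit well beyond the short control's supports dependence. Longer RNAs tend to be more dependent, so retest whenever the construct changes.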